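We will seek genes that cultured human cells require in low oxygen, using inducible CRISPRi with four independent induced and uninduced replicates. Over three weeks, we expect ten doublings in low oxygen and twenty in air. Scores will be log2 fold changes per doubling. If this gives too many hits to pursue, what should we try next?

Most reviewers would blame noise, but four independent replicates should keep chance hits manageable. What they all share is a score that takes proportionality on trust, and an error in that premise passes into every comparison. Similarly, a single slope can misrank MRI contrast agents whose potency rises with concentration, probably through clustering. If your depletion flattens with time, ordinary essential genes will appear specific to low oxygen, and stricter P values won't help. Delayed silencing would reverse the bias.

Test this suspicion by plotting air against low-oxygen fold changes. Anything but a straight trend of slope two means that division can generate false hits. In that event, estimate each guide's doublings as the culture's doublings plus its log2 fold change. Align them across the eight induced samples using cyclic LOESS, regenerate counts, and retest the interaction. Ribosomal genes should then rarely be hits.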